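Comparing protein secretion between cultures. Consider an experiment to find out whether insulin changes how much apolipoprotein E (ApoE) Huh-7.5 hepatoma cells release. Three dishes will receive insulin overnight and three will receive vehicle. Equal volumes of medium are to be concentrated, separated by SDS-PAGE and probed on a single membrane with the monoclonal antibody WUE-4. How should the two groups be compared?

ApoE from Huh-7.5 cells gives less WUE-4 signal when its glycans carry sialic acid, even after denaturing electrophoresis. Because sialylation varies with cell type, treatment and compartment, the vehicle lanes need not share the same bias. If insulin increased sialylation, unchanged secretion could look reduced.

Before electrophoresis, incubate every concentrate, vehicle included, with neuraminidase for one hour at 37°C to remove sialic acid. Run buffer-only mock digests alongside, and confirm that the enzyme collapses the upper bands into a faster one. Then calculate the insulin-to-vehicle ratio from the digested lanes.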